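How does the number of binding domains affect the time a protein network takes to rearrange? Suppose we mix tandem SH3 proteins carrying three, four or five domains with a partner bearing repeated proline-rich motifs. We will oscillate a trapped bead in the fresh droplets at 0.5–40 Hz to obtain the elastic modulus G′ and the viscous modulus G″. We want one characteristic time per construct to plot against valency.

Stresses from different relaxation modes add, so the measured moduli are sums over those modes. Take a fast mode with viscosity η₀ and time τ₀, and a slow one with η₁ and τ₁. After a small step deformation, stress per unit strain decays as

G(t) = (η₀/τ₀)exp(−t/τ₀) + (η₁/τ₁)exp(−t/τ₁).

Under oscillation at ω = 2πf, this gives

G′ = η₀τ₀ω²/(1 + ω²τ₀²) + η₁τ₁ω²/(1 + ω²τ₁²),

G″ = η₀ω/(1 + ω²τ₀²) + η₁ω/(1 + ω²τ₁²).

The customary characteristic time is T = 1/ω at G′ = G″. Equating the expressions yields

η₀/η₁ = (τ₁ − T)(T² + τ₀²)/[(T − τ₀)(T² + τ₁²)].

Now place T halfway between the two times. The differences cancel, leaving (T² + τ₀²)/(T² + τ₁²), which is 0.29 for a fivefold separation and approaches 0.20 for a very wide one. Thus, once η₀/η₁ exceeds about a quarter, T lies closer to the fast time. Some condensates containing folded domains are in this regime, while others are not.

This matters for our series because T depends on the viscosities as well as the times. If valency altered only η₀/η₁, the crossover would move although neither process had changed speed. We must therefore estimate the parameters separately.

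1. Fit both expressions simultaneously for each construct, and also fit a single mode. Set τ₀ to zero if the data cannot tell it from zero.
2. Retain T if a single mode describes the curves or a precise τ₁ coincides with it.
3. Test τ₁ by removing the lowest one or two frequencies. If it drifts, or 1/τ₁ is below about 3.1 rad/s, collect slower data or call it an apparent time for this band.
4. Compare η₀ + η₁ with the viscosity from freely diffusing beads.

For constructs that clearly need two modes, we will plot τ₁ with error bars against valency and list τ₀ and η₀/η₁ beneath the plot.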